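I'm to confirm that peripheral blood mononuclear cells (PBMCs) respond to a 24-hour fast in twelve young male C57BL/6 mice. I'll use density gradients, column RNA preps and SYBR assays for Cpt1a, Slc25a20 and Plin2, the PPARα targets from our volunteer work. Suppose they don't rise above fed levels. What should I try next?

My definition of success comes from a different species. A marker reports a treatment through a chain of biological steps, and sharing the gene doesn't guarantee sharing the response. A negative could therefore describe either the treatment or the marker.

Here I'd be holding mice to a human expectation, and might repeat a perfectly good fast. In mouse PBMCs at 24 hours, Cpt1a and Slc25a20 can stay flat while Plin2 falls. Nobody knows why, and labs' results are mixed, so I need to check our animals.

I'll next run Srebf1, Insig1 and Scd1 on the same cDNA, looking for repression of the SREBP-1 lipid synthesis pathway. I'll also plan to record weight loss and blood β-hydroxybutyrate, expecting roughly 13% and 1 mM. If those confirm the fast and all three genes fall across the group, I'll keep the samples.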